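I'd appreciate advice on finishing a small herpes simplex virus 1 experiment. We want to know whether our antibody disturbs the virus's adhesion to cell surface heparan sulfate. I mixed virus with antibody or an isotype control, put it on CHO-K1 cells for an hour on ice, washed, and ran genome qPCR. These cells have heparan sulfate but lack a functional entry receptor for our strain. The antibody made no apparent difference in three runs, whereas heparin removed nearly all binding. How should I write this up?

Your cold assay answers your question. A 37°C arm matters when unchanged binding on ice is used to argue that firmer receptor attachment is also spared. Your cells offer no such receptor, and you are asking only about tethering, which your heparin control validates.

Normalize viral genomes to a cellular gene, divide antibody by isotype within each run, and give the mean ratio with its confidence interval. If it sits tightly around one, write that the antibody did not reduce binding to heparan sulfate on these cells on ice.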